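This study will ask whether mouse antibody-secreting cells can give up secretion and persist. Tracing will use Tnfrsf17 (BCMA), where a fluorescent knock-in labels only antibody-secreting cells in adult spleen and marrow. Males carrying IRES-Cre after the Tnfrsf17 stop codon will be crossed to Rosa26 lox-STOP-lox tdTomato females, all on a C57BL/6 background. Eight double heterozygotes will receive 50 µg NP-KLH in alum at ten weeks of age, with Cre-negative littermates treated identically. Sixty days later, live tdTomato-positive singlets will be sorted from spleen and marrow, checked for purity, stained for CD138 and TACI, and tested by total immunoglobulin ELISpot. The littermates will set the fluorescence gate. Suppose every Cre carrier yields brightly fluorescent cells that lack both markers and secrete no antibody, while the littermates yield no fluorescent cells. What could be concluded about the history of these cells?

Bright fluorescence that is absent from Cre-negative littermates is hard to blame on autofluorescence or a leaky stop cassette, and the purity check makes sorting errors unlikely. CD138 can be lost during handling, but live cells that also lack TACI and make no spots are probably not secreting. I accept, then, that these are nonsecreting cells with a recombined reporter.

When did that recombination happen? This Cre needs no inducer, so it could have acted at any time from fertilization to harvest, and every descendant of a marked cell stays red. Nothing ties the label to the immunization. The evidence for specificity is a fluorescent knock-in, which shows where BCMA is currently expressed in adult spleen and marrow. It says nothing about the embryo, and it could miss a brief, weak pulse in a progenitor or an activated B cell that still makes enough Cre to remove the stop cassette.

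If such a pulse occurred in even a few embryonic or blood-forming cells, their descendants would include red lymphocytes and myeloid cells that had never secreted antibody. Most would lack CD138 and TACI and be negative by ELISpot. Because antibody-secreting cells are rare, modest labeling of these abundant populations could dominate the sort. It would recur in all eight carriers, since they share the allele, while the littermates would stay dark because they have no Cre. That reproduces the whole result without any cell giving up secretion. I do not know that this allele acts early, but nothing here excludes it.

Before interpreting the cells further, I would look for tdTomato in naive B cells, T cells and myeloid cells from unimmunized carriers. Label there would expose marking outside the intended lineage, although its absence would still leave a pulse during B cell activation possible.

For now, I can conclude with confidence only that these cells, or their ancestors, contained active Cre at some point. The result does not establish that they ever secreted antibody.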